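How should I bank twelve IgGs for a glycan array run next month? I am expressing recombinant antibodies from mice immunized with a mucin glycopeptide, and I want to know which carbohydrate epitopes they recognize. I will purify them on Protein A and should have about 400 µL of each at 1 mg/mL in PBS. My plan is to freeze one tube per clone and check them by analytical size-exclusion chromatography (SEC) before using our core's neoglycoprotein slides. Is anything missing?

Best answer: Yes, you need a stabilizer in the tube before it first freezes. IgG frozen in PBS alone can pick up binding it never had, probably by aggregating or partly unfolding. The result can pass for a real epitope, and your SEC check can miss it entirely.

Start by neutralizing the Protein A eluate promptly, since even minutes at pH 2.5 can cause similar trouble. Run preparative SEC if you can. Measure the concentration, then put a little in the refrigerator as a reference and get it profiled early.

To 360 µL of antibody, add 90 µL of 1 M trehalose, giving 0.2 M trehalose and 0.8 mg/mL IgG. Alternatively, add 40 µL of 10% bovine serum albumin (BSA), giving 1% BSA and 0.9 mg/mL IgG. BSA is convenient if the core's binding buffer contains it, but it gets in the way of absorbance readings, SEC and labeling. Nobody should assume trehalose is harmless to a glucose binder, so use BSA or try both if you suspect one. Snap-freeze 20 µL portions, store them at −80 °C and give each a single thaw in water.

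Put an antibody against a known protein through the same purification and storage, and let the slide be your quality check. Dinitrophenylated BSA and Kdo trisaccharide are warning spots for freezing damage. Acid can also bring up highly charged glycosaminoglycans and a linker-specific galactose disaccharide signal. If your core's slides differ, run fresh and deliberately stressed control antibody to find their equivalents.

Be wary of binding that follows charge, needs one linker or shows up in the control. Binding across related mucin glycans is more believable. Shelve clones that hit only warning spots, but retest favorites after preparative SEC or re-expression, since some could be real. Confirm hits another way.

This advice rests on limited short-term testing on one platform, so compare your stored samples with their references.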